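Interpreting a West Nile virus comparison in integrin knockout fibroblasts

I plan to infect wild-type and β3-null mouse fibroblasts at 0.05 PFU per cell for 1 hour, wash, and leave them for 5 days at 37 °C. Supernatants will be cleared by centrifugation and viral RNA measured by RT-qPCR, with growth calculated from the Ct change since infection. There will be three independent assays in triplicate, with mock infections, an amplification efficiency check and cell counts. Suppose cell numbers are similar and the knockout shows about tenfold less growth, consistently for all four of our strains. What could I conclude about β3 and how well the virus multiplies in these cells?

I start with what the measurement represents. At 0.05 PFU per cell, only about 5% of cells at most are infected initially, so five days of accumulation reflects repeated rounds of entry, replication and release. A tenfold difference is about 3.3 cycles at good amplification efficiency, well beyond ordinary qPCR scatter, and similar cell numbers rule out a simple shortage of host cells.

Could the RNA mislead me? It includes noninfectious particles and material from dying cells, and the starting Ct depends on residual inoculum. To create this result, though, one line would need to release about ten times more RNA per infectious particle, or leave ten times more inoculum behind after identical washes. Neither seems likely, and I can check the latter directly in my starting Ct values. A late plateau would more probably shrink a real difference than invent one.

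I also consider whether the lines differ in something besides β3, such as interferon responsiveness. Separately derived fibroblasts can differ enough to matter, and four strains tested on the same pair of lines don't address that. This leaves the measured growth difference intact, but makes restoring β3 the appropriate confirmation of its cause. With well-matched lines, the deletion is my leading explanation.

I would conclude that West Nile virus multiplies substantially less well in these β3-null fibroblasts, yielding about a tenth as much extracellular viral RNA by day 5 across all four strains. Provided RNA rises above baseline in the knockout, β3 is not essential, and the result supports a role in efficient multiplication. It doesn't identify β3 as a receptor or locate the affected step, since a modest disadvantage in entry, replication or release could compound into tenfold over several rounds.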